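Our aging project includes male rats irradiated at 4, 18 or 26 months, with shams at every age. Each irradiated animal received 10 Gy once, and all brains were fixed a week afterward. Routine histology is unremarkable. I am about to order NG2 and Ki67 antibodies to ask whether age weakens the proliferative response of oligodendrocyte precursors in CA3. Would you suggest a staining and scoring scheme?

Order an Iba1 antibody as well, or an age effect in microglia could pass for one in precursors. Normal histology does not prevent dividing microglia from showing NG2, and they usually retain their arbors. In your youngest rats, anticipate something like an eightfold jump in dividing microglia. Do not assume the resulting error is equal across ages.

1. Apply all three antibodies together in all six groups.
2. Image at roughly 0.5 µm depth intervals, crediting a marker only if it wraps the Ki67+ nucleus.
3. Assign Iba1+ cells to microglia/macrophages first. Of the remainder, call nonvascular NG2+ cells presumptive precursors.
4. On neighboring sections, confirm that PDGFRα marks virtually all NG2+/Iba1− cells.
5. Express both dividing populations per cubic millimeter, and compare each irradiated group with its own shams.

Also tabulate the proportion of NG2+/Ki67+ cells carrying Iba1 in every group, since this overlap is poorly characterized. Then test the interaction between age and irradiation using only the Iba1-negative precursor densities.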